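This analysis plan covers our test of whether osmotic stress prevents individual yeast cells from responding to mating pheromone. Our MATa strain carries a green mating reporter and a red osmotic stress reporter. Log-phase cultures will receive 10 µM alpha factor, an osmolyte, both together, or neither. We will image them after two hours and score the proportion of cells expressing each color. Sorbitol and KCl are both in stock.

We will use 0.75 M KCl. At this pheromone dose, 1 M sorbitol can kill roughly a third of cells within two hours, whereas KCl should cost about one in twenty. Dead cells can glow red without making reporter, so scoring every cell could falsely suggest that stress blocks mating. Because these expectations rest on one strain background, we will stain all four conditions with 0.01% methylene blue, count several hundred cells each, and divide blue cells by the total. We will exclude dead cells independently of reporter color and report the fraction removed.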